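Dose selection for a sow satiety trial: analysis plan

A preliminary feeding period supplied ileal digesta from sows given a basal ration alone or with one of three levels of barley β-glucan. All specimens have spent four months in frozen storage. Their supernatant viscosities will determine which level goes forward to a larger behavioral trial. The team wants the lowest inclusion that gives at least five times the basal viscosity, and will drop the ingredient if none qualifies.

Selection will rest on heated specimens. After freezing, even a strongly thickening β-glucan dose can be indistinguishable from the basal ration, so routine thawing alone could lead us to abandon a useful ingredient.

Each specimen will be thawed, mixed and centrifuged (12,000 × g, 10 minutes). One supernatant aliquot will stay unheated, while another will be sealed, kept at 80°C for 10 minutes, mixed and cooled. Both will be reported at a common measurement temperature and shear rate.

Basal specimens must undergo the same heating. Expect them to become around twice as viscous, which means an unheated denominator would inflate every ratio about twofold and could favor too low a dose.

We will fit a gamma model with a log link to the heated values. Exponentiating each dose coefficient gives its ratio to heated basal viscosity, and the lowest dose reaching five will advance.

That choice is provisional, since thickening recovered by heat has not been validated against conditions in the gut. We will confirm it using freshly collected, unheated digesta.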